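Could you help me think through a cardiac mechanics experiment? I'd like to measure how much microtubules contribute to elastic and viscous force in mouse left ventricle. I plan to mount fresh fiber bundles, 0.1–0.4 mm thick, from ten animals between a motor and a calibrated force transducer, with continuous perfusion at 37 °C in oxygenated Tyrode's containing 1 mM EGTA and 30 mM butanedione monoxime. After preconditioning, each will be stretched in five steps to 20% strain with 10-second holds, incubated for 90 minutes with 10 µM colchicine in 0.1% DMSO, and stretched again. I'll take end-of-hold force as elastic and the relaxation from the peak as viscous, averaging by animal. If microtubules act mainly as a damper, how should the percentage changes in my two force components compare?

Suppose we finish with tidy traces and the wrong microtubule contribution. Working backwards, the step we cannot see is the 90-minute wait, because every second measurement includes time and solvent as well as colchicine.

Could either imitate the loss of a damper? DMSO at 0.1% is far below the levels normally used to promote microtubule assembly and is unlikely to shift passive force appreciably. Deterioration would matter if it caused contracture or weakened the passive structures. But EGTA limits calcium-driven contraction and proteolysis, BDM suppresses cross-bridges and energy demand, and oxygen has at most 0.2 mm to diffuse into resting tissue. Preconditioning also removes much of the softening from repeated stretches. To reverse our comparison, drift would have to be large and selective for one component, which is unlikely here. A few vehicle-only bundles would refine the absolute percentages.

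We might also misassign force if relaxation is unfinished at 10 seconds. Some slow viscous force will then count as elastic, but most of the fast relaxation is over, so this should narrow the contrast without reversing it.

If microtubules act mainly as a damper, we should see a clearly larger percentage fall in viscous force than in elastic force, with end-of-hold force falling only modestly or hardly at all. We should compare each component with its own pretreatment value at the same strain and stretch speed. Substantial viscous force will remain, because titin and the extracellular matrix also dissipate energy.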